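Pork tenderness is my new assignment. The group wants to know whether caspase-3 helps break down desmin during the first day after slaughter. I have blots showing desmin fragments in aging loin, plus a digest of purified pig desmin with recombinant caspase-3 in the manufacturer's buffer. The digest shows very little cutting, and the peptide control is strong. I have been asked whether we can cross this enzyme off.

Muscle acidifies after slaughter, falling from about pH 7 to around 5.6, so a neutral digest represents only the beginning. The peptide control tells me the enzyme works, but not which conditions suit desmin.

I'm reminded of caspase-8, which looks poor on gasdermin E in standard buffer yet cuts it noticeably better at pH 6.5. It uses caspase-3's site, Asp270, and seems to bypass that enzyme in acidified cells. That evidence is preliminary and predicts nothing for desmin. Acid could well slow my reaction, so I have to look.

I'll prepare MES/HEPES buffers at pH 7.4, 7.0, 6.5, 6.0 and 5.6, adjusted at the incubation temperature. Each gets 2 µM desmin with or without 100 nM caspase-3, sampled at 0, 30 and 120 minutes. Enzyme-free tubes will expose contaminating muscle proteases, and a caspase inhibitor should block any real product. A known substrate at both extremes will show whether the enzyme remains active.

I'll compare fractions cleaved against our loins' measured pH decline before crossing anything off.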